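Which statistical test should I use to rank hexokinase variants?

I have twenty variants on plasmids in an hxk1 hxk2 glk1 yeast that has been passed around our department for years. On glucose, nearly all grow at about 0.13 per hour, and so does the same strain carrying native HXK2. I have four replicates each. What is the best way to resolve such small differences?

Check the strain before choosing a test. An old multiple knockout can carry another defect that caps growth, making weak variants match HXK2. Grow the true wild-type parent, the HXK2 rescue and an empty-vector control in the same medium, and fit ln(OD) against time during exponential growth. Divide the rescue's slope by the parent's. Plasmid burden can explain a modest gap. If yours reaches only around a third, remake the three deletions with Cas9 in a healthy parent, confirm better recovery, and remeasure all twenty. Your current order may be mostly noise.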